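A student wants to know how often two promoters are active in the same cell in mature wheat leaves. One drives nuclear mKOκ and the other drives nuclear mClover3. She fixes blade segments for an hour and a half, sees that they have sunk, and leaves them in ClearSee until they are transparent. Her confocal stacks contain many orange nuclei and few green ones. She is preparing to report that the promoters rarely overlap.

Repeat the preparation with surface scraping and three hours of fixation before calculating any overlap.

Question 1. Why do the orange nuclei fail to validate the green count?

Proteins differ in the fixation they need to withstand ClearSee. In rice blades, 1.5 hours preserves mKOκ, mTurquoise2 and tdTomato, while mClover3 needs both scraping and the longer treatment. Cells expressing both reporters could therefore appear only orange. Neither sinking nor transparency proves adequate fixation.

Question 2. How should she prepare the next leaf?

She should draw a razor over the wet adaxial surface two or three times, then cut 5 mm segments into fresh 4% formaldehyde containing 0.1% Silwet L-77. They stay under vacuum for three hours at room temperature, with five initial release cycles and another every 15 minutes, before washing and clearing. Substituting mNeonGreen is unlikely to help, since scraping and overnight fixation both fail to preserve it adequately in rice.

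Question 3. How will she know whether this works in wheat?

The rice evidence is qualitative, so she must compare live scraped, fixed and cleared pieces of one leaf at matched depth and settings. Shallow green nuclei that dim after processing indicate loss, which wild type cannot reveal.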